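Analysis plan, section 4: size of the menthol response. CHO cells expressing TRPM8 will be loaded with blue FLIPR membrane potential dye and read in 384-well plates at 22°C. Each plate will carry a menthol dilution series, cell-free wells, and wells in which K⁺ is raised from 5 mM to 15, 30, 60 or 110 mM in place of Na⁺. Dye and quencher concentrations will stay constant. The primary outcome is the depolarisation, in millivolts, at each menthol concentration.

These signals arise because depolarised cells take up more anionic dye, making log fluorescence roughly linear in voltage. Where K⁺ dominates the potential, voltage in turn follows log K⁺ by the Nernst equation.

For each preparation, we will therefore regress ln(F/F0), the log ratio of background-subtracted plateau to baseline, on ln(K/5). We will include only steps above 10 mM, allow an intercept and inspect linearity. The slope estimates |z|, the magnitude of the dye's apparent charge, and ΔV = (25.4 mV/|z|) × ln(F/F0). We will avoid Goldman-Hodgkin-Katz voltages from borrowed permeabilities, which can halve the estimates.

Because CHO cells may lack K⁺ dominance, the slope will govern reporting:

- Around 0.6–0.7, we will convert the menthol responses.
- At 1 or more, we will suspect underestimated changes and re-examine the voltage axis.
- Well below 0.6, we will withhold millivolt values pending electrical verification. The cells may depolarise less than predicted, inflating estimates twofold or more.

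The benchmark rests on limited single-cell evidence, and plate background may shift it. Perforated-patch clamp with simultaneous fluorescence will settle doubtful cases.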